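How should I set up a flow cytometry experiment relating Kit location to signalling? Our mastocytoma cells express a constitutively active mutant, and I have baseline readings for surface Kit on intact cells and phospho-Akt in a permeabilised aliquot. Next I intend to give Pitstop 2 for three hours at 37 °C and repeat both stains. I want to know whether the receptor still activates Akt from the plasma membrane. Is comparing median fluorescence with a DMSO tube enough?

**Best answer:** Surface fluorescence reflects how much Kit a cell contains and what fraction is exposed, and your treatment can change both. With clathrin inhibited, mutant Kit appears to enter through lipid rafts and is degraded within about three hours. Phospho-Akt could therefore drop simply because receptor has been lost.

Add 50 µM Pitstop 2 and 1 µg/mL fresh filipin simultaneously to close both entrances, and leave them on for the three hours, protected from light. Include DMSO and single-drug tubes. Filipin fluoresces under ultraviolet excitation, so check its background in your panel.

Lyse part of every sample for a blot, since a total Kit stain cannot separate mature receptor (about 160 kDa) from its precursor (about 145 kDa). Divide the mature band by a loading control. Interpret Akt only if the combination gives surface staining and keeps that ratio near the DMSO value. Normalise phospho-Akt to total Akt, and inspect the filipin-only tube for cholesterol effects.

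Results differ among laboratories, so let these four conditions establish whether it works in your cells.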